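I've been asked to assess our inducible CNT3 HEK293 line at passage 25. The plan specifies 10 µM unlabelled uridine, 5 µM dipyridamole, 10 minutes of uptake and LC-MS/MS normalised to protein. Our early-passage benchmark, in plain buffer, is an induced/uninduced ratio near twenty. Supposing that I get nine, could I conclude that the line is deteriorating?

I'd be comparing accumulated amounts under conditions that differ in how easily material escapes. A level can move just because removal changes. The autophagy marker LC3 does this: a drug that stimulates cellular recycling can lower it by hastening its destruction, and so appear inactive.

In my case removal would slow. Dipyridamole shuts the equilibrative transporters ENT1 and ENT2, which let uridine out as well as in. Uninduced cells may therefore retain more, including their own, although nobody has tested that explanation. I could discard a healthy line.

So nine wouldn't show deterioration. It's what this inhibitor normally gives with uridine, doubling the induced reading while raising the control almost fourfold. I'll run both passages with no inhibitor, dipyridamole and 50 nM nitrobenzylthioinosine (NBMPR), each with substrate-free blanks. NBMPR blocks only ENT1 and should keep controls low. I'll compare passages in whichever condition gives the early cells their widest ratio, and choose again if we move to gemcitabine, whose controls dipyridamole doesn't raise.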